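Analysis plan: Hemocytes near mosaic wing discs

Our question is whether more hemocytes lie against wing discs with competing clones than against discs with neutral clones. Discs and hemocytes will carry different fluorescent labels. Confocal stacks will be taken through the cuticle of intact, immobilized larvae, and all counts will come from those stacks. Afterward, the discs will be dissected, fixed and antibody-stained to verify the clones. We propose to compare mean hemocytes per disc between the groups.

The proposed comparison is appropriate. Washing becomes a concern when hemocytes are counted on dissected, fixed discs, where gentle washes clear most from wildtype tissue and leave more on competing tissue. That result varies between labs and calls for a local wash series in such experiments. Our counts are recorded inside the animal, before any dissection. Cells lost during later staining cannot alter the saved images, regardless of why some stay attached.

We will match larvae by developmental stage and image both groups with the same settings. An observer blind to genotype will count hemocytes touching the disc outline, using a contact rule set in advance. One disc per larva will be scored, making the animal the unit of analysis. Stacks that do not show the whole disc will be excluded before decoding.

Counts will be compared by negative binomial regression, accounting for disc size and imaging day. We will report the ratio of means with its 95% confidence interval, and verify the clones with our ordinary staining protocol and its usual washes.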